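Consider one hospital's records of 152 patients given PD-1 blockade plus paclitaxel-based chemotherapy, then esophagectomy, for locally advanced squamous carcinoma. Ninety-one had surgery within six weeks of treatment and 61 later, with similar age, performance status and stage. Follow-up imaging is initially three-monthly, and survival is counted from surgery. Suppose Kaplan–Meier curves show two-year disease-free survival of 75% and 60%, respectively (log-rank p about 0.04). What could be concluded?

The curves imply a hazard of recurrence or death roughly 1.8 times higher after later surgery. The estimate is imprecise, with the 15-point gap compatible with anything from almost no difference to roughly 30 points.

One concern is the starting point. Counting from surgery starts the later group's clock further along in the disease, so identical recurrence dates would look earlier. However, disease-free survival is falling by roughly one to two points a month, so an extra month of waiting explains only about that much. Producing the whole gap would require a delay of many months. Patients who progressed while waiting and never had surgery are also missing, which would tend to flatter the later group.

The larger concern is why surgery was delayed. Treatment toxicity, poor nutrition or doubtful resectability can both postpone an operation and worsen prognosis. Similar age, performance status and stage make gross imbalance less likely, but do not capture what happened during treatment. These factors would have to be strongly prognostic and much commoner in the later group to explain everything, though they could readily explain part.

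The supportable conclusion is that surgery within six weeks was associated with better disease-free survival among resected patients at this hospital, and that the choice of starting point is unlikely to account for it. This gives modest support to avoiding needless delay in recovered patients, without proving that delay causes recurrence or that six weeks is the best cutoff. Reviewing the reasons for delay and adjusting for them would be the most useful next step.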